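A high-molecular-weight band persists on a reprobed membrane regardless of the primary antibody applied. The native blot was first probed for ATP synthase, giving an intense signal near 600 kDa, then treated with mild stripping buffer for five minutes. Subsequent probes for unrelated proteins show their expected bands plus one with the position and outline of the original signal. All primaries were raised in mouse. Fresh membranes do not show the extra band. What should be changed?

Change the probing order so that ATP synthase comes last, or give it a separate membrane. The first antibody has almost certainly survived stripping and is being detected by each round of anti-mouse secondary.

To rescue this membrane, incubate it in 62.5 mM Tris-HCl at pH 6.8, 2% SDS and 100 mM 2-mercaptoethanol for 30 minutes at 50°C in a fume hood. Wash thoroughly, reblock and test with secondary alone, which should give no band at your usual exposure.

Harsh stripping also removes some protein, so use fresh membranes for quantification. Alternatively, switch to rabbit primaries with a cross-adsorbed secondary, first checking with substrate alone that no HRP activity remains.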